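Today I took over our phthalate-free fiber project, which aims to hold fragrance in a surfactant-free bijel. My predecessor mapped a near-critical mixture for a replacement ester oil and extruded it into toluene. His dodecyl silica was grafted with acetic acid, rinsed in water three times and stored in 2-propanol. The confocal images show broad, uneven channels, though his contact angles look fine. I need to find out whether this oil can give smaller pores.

Channels like these form when separating liquids coarsen until particles jam between them, so the images reflect the silica as well as the oil. Three rinses leave acid-grafted silica around pH 3, and its aqueous history affects its charge in alcohol. Contact angles would hardly show that.

I would have guessed that low charge favors quick adsorption and small pores. With diethyl phthalate, however, particles brought to pH 7–8 can give domains about a tenth as wide. The reason is unproven, so I must test whether this holds for our ester.

I will prepare 13% and 17% dodecyl batches, wash them, and titrate aqueous portions to pH 7 and 8 with 0.1 M NaOH, keeping untreated controls. I must add it slowly, because silica dissolves above pH 10. Each portion then gets two exchanges into 2-propanol, ending at 30–40 wt%. After checking for unaggregated particles and more negative mobility, I will cast at 16 wt% and compare pores from axis to surface. Then I can judge the oil.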